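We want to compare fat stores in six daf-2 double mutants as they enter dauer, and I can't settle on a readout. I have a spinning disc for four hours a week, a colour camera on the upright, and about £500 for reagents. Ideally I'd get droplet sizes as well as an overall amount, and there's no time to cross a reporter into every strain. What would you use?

I'd fix the worms and stain with BODIPY 493/503, then image on the spinning disc. That gives droplet sizes and total amount without crosses, fits your budget, and avoids the feeding differences that confound dye given in food.

Grow synchronised animals at 25°C with daf-2 alone in every batch. Harvest by morphology, since the doubles may enter dauer at different times. Fix in 1 to 2% paraformaldehyde for 30 minutes, freeze and thaw three times, wash, and stain at 1 µg/ml for an hour. Pilot this first, because the dauer cuticle resists dye. If staining is patchy, add freeze-thaw cycles.

Take 0.5 µm stacks at 60x or 100x through the same body region, including hypodermis, with fixed settings. Report droplet diameters and droplet volume per tissue volume for about 15 worms per strain in three independent batches. At two minutes a worm, one batch fits a weekly session. Fix a day or so beforehand and stain on the day.

If microscope time runs short, Oil Red O with the colour camera is a cheap way to rank overall fat, although its isopropanol step can fuse droplets and spoil sizing. Spend any leftover money on a triglyceride kit to confirm the biggest differences.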